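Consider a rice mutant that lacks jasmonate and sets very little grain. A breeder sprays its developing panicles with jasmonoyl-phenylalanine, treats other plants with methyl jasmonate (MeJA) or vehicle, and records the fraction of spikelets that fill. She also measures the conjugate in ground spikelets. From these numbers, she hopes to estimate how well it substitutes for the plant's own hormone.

Grain set depends on both arrival and activity. As a rough model, write the gain over vehicle as R = f(C × d × a), where C is applied concentration, d is the fraction reaching responsive cells in time, and a is activity there.

A zero response can come from small d or small a. MeJA has its own d, so its success cannot separate them. Ground spikelets give the sum of surface residue and all internal pools, which also leaves d unknown.

We therefore need a chemically similar compound whose a is known to be high, namely jasmonoyl-isoleucine (JA-Ile). In jasmonate-deficient Arabidopsis, spraying gives a large R for MeJA, a small one for free jasmonic acid and nearly zero for JA-Ile. Low d is the inferred explanation, and rice needs its own check.

The procedure follows. First compare vehicle, separately housed MeJA and JA-Ile on at least six plants each. Adjust delivery until JA-Ile reproducibly restores grain set, then apply the candidate identically. If both fail, a remains undetermined. If only the candidate fails, its product d × a is lower.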